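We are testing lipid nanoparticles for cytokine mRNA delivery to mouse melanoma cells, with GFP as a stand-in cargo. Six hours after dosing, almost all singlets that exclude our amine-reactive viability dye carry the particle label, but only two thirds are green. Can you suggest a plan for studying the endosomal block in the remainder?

Back-gate the particle-positive, GFP-negative cells onto scatter, beside untreated cells. Lipid nanoparticles can quickly produce damaged cells with reduced forward scatter that hold particles but scarcely express. Next, stain an unfixed aliquot with propidium iodide and Annexin V in calcium-containing buffer. These flag nearly all such cells, whereas an amine-reactive dye may pass around half. That weakness is known only for eFluor 450 in HeLa, so compare the stains on your treated cells. Report shifted, stain-positive cells as damaged, and pursue escape only in unstained cells with normal scatter.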